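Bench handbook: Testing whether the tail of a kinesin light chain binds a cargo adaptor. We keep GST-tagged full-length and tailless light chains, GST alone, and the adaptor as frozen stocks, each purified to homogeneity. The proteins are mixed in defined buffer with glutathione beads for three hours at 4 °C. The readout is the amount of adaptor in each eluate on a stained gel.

The usual approach compares recovered adaptor directly, which can mislead in lysate, where proteasomes may selectively destroy a truncation despite cold and standard inhibitors. These reactions contain only purified proteins, so proceed without MG-132.

1. Load equimolar baits and equal adaptor, so that each construct has the same opportunity to bind.
2. Incubate and wash identically, because washing affects recovery.
3. Subtract the adaptor recovered by GST alone, which measures nonspecific sticking.
4. Compare at similar molar bait recovery. Reproducibly lower adaptor recovery then indicates that the tail contributes to binding.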